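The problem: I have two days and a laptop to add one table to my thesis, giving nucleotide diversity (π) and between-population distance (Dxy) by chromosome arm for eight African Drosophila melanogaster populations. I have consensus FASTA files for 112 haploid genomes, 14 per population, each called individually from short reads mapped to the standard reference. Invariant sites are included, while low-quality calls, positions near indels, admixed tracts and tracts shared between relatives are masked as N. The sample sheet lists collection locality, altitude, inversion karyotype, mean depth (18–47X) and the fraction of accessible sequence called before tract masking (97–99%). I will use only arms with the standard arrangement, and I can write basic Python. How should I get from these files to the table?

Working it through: The arithmetic looks easy, since you can count differences between two genomes and divide by the sites called in both. So let's see what could distort it. Invariant sites are present, which makes the denominator right. Relatives, admixture and inversions are handled, and unequal sample sizes after dropping inverted arms affect precision without biasing pairwise averages.

Depth seems harmless too, with 97–99% called. But wait, diversity in African melanogaster is, from general knowledge, somewhat under 1%, so that two-point spread exceeds the signal itself. And the missing sites probably aren't random. Reads carrying nonreference alleles map less readily, and at lower depth those alleles are likelier to become N or be called as reference. If just one in twenty of the extra missing sites carried a variant, a genome would lose 0.001 differences per site, over a tenth of the expected value. That could reorder similar populations if their depths differ. It's a risk, and your files can test it.

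Could we simply keep sites called in everyone? With long masked tracts across 112 genomes, that would discard much of the data and favor conserved sites, so I'd drop that idea.

I'd load one arm at a time as NumPy byte arrays, keep the standard arrangements, and save differences and jointly called sites for every pair. Summed differences over summed sites gives π for pairs within a population and Dxy for pairs between populations. At most 6,216 pairs per arm is manageable on day one.

On day two, plot each genome's mean distance to the other populations against its depth, comparing within populations so geography doesn't masquerade as quality. If the trend is flat, keep the full table. If shallow genomes sit low, rebuild it from the saved counts using genomes above the depth where the trend levels off, showing sample sizes and leaving π blank below two genomes. I think some depth effect is more likely than not, so let that plot decide which version enters your thesis.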